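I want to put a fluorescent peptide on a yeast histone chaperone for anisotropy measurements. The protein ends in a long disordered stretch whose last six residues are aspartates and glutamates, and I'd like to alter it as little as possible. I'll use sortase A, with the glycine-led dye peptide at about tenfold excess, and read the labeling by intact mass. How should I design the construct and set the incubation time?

My default would be to append the recognition motif directly and trust the tail's flexibility, but flexibility doesn't guarantee fast ligation. The acidic, disordered end of villin 4 reacts slowly when joined that way, probably owing to the charge beside the motif. There, one intervening glycine gives over 90% conversion within four hours, and a longer spacer gives completion within 30 minutes. Those figures are for SrtA7M with a 200-fold triglycine excess at room temperature, so for my chaperone this is a risk to measure.

I'll start with a small reaction of the direct fusion, using the actual dye peptide at tenfold excess. At 30 minutes and four hours, I'll estimate the labeled fraction from the intact masses. If it's high enough, I'll keep the construct.

If it falls short, my first move is a spacer before the motif, tested alongside the original. Improvement implicates the junction. No improvement even with two repeats of four glycines plus serine sends me to the enzyme, peptide or conditions. Since I care most about the native tail, the single glycine gets the first try.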